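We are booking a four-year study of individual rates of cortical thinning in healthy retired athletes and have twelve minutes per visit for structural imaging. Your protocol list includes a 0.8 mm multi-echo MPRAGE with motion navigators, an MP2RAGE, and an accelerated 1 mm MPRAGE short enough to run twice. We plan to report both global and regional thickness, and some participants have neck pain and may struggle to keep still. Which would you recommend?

I'd choose the 0.8 mm multi-echo MPRAGE with navigators. Motion makes cortex look thinner, so neck pain that worsens over four years could masquerade as atrophy, and prospective correction reduces that bias. Expect roughly eight minutes, and cap reacquisition to fit your slot.

The accelerated 1 mm pair is better if people can manage only a few minutes at a stretch, since they can rest between runs and one spoiled scan won't cost the visit. Process the runs separately and average the good estimates. MP2RAGE is worthwhile mainly if you want T1 maps or are at 7T, as it is long and vulnerable to motion.

Before committing, try both MPRAGE options in about 20 participants, including some with neck pain, on two days a week or so apart. Compare failure rates and global and regional repeatability. Back-to-back repeats flatter precision because they miss positioning and day-to-day physiology, which affect even whole-cortex thickness.

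Individual slopes over four years will be noisy with any sequence. Global thinning may be little more reliable than a typical region's, since averaging shrinks true differences in rate along with the error. If you can afford extra visits, add one on a separate day at baseline and another at year four, where they help most. Keep time of day consistent, support the neck and knees, record pain at each visit, and process everything through one version of a longitudinal pipeline.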